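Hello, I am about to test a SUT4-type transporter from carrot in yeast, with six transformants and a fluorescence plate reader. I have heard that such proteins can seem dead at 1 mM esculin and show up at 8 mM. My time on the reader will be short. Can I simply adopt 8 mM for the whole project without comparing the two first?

Most people would begin at 1 mM and trust their SUT1 control, which can succeed while a working SUT4 stays at background. Your best bet is indeed 8 mM at pH 5, but the effect is known for potato StSUT4 and labs disagree in their results, so spend one plate checking.

Run the carrot strain, SUT1 and empty vector at both concentrations, alone and with 20 mM sucrose or sorbitol. Then commit the project to the lowest concentration where your strain exceeds its matched empty vector and sucrose cuts the signal.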